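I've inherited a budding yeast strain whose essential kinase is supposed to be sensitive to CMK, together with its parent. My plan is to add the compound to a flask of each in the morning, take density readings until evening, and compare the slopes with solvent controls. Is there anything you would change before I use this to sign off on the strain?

Yes, I would use plates. Cells in a flask can start recovering about one generation after dosing, making a responsive strain look resistant, whereas agar can keep them arrested for days. Spot matched threefold dilutions, down to single colonies, on 10 µM CMK and on 0.1% DMSO. After two or three days at 30°C, only the engineered strain on CMK should struggle. In flasks, read substrate phosphorylation at 15 minutes, or try adding drug every 20–30 minutes. Reports from other groups are inconsistent, so run your flasks alongside as a check.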